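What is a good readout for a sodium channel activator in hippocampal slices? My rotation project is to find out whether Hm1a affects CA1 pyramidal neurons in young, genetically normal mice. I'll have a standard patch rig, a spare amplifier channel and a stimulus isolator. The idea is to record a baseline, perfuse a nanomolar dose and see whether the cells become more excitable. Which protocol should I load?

Most people would load a family of one-second current steps and count spikes. With Hm1a in these cells, that can give nearly overlapping curves even though the synaptic stimulus needed to fire them falls by about half. The peptide lowers threshold a few millivolts, and I suspect that matters far more to a borderline input than to a sustained train.

Put your isolator to work on the Schaffer collaterals. With blockers left out and the cell at −60 mV (holding current within ±50 pA), find a strength that produces four to six spikes per ten shocks at 1 Hz. Then perfuse 50 nM Hm1a and test again without touching the dial. That unchanged, half-effective stimulus is the crucial part.

Before and after, also take threshold from 10 ms rheobase pulses, using the point where the upstroke reaches 10 mV/ms. Use the spare channel for the fiber volley and field EPSP, since the field EPSP can grow too.

Pool cells, run vehicle for the same duration, and make spike probability and threshold your two readouts.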